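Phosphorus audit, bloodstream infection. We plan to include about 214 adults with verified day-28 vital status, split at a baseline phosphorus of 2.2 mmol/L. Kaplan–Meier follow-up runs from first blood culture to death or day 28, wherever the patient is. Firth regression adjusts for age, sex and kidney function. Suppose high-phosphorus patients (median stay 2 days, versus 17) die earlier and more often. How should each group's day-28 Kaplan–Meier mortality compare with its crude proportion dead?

The obvious expectation is that each group's Kaplan–Meier mortality at day 28 will equal its crude proportion dead. When nobody is censored before the endpoint, the risk set shrinks only through deaths, and the successive survival fractions multiply out to the number of survivors divided by the starting number.

The large difference in length of stay raises the question of whether discharge could break that equality. It could if follow-up stopped at the hospital door. Patients discharged alive would then leave the risk set, the sicker patients remaining would stand in for them, and Kaplan–Meier would tend to overstate mortality, by different amounts in the two groups. An analysis of in-hospital death would need to treat discharge as a competing event.

Here, however, follow-up continues wherever the patient is, and day-28 status is verified for everyone. Someone discharged on day 5 stays in the risk set, and a death at home on day 20 is counted. Discharge therefore neither censors a patient nor prevents the outcome from being observed. The 2-day median stay in the high-phosphorus group is consistent with its early deaths, which make its curve fall sooner without altering the arithmetic at the endpoint.

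The equality holds exactly. In each group, day-28 Kaplan–Meier mortality will be deaths divided by patients enrolled, and it will be higher in the high-phosphorus group.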